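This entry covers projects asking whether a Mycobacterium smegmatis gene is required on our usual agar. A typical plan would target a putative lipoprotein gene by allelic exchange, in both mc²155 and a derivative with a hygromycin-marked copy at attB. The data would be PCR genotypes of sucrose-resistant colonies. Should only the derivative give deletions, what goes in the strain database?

Enter the colony counts, but hold off on "essential". Such deletions can be viable alone, as the M. smegmatis pdtaS deletion is once its extra copy is removed.

1. Verify that the attB copy is the only intact one, because another would mask its loss.
2. Electroporate one aliquot with an empty kanamycin-marked attB vector and another with the same mass of that vector containing the gene. The first tests survival without the gene, and the second shows that swapping works.
3. Select with kanamycin only, so the resident vector can be lost. Incubate generously, as nulls may be slow.
4. Find hygromycin-sensitive colonies and check candidate nulls by PCR and Southern blot, since resistant transformants can retain the gene.
5. Calculate verified swaps per microgram for each vector. Two zeros are uninformative, so troubleshoot or try regulated depletion. Sequence very rare nulls, which may carry suppressors.
6. Enter "essentiality supported" if only the gene-containing vector swaps in. If yields are comparable, enter "dispensable on this agar" and freeze the null.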